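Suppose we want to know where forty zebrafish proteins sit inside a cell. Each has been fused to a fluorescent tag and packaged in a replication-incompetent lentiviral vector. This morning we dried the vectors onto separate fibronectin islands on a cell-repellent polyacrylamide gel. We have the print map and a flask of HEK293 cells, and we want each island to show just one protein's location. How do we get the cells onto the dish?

Seed straight onto the unrinsed array. Add cells gently in complete medium, leave them still for 30 minutes at room temperature, and carry them to the incubator in that same medium.

You will want to wash, but rinsing before or after seeding can put the wrong protein on an island. Undisturbed vector stays largely where it dried, whereas moving liquid may sweep it next door. The repellent gel already confines growth. The evidence is only qualitative, so check your own dish by counting fluorescent cells on islands printed without vector.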